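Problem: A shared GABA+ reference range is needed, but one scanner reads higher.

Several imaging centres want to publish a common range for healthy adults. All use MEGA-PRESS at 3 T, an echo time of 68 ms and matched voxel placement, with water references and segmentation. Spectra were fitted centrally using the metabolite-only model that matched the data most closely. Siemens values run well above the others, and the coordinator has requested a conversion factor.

Possible cause: The fitted GABA may have widened to absorb both macromolecules and a 3.2 ppm feature that is strongest on Siemens. This leaves excellent residuals. A conversion factor would align averages without repairing distorted differences between people, which set the range's width.

Diagnosis: First display each vendor's mean spectrum with its components, baseline and residual. Look for GABA spanning 3.2 ppm or a baseline bulging under 3.0 ppm.

Remedy: Switch to a fit showing neither, even if it leaves visible peaks. Ideally, include a macromolecule Gaussian (3.0 ppm, 14 Hz wide at half height, two protons), hold the baseline stiff, and add its amplitude to GABA's. Inspect the widths again.

Verification: For each model, multiply water-referenced values without tissue correction by the pooled median divided by their site median. Remove bivariate outliers, rank-correlate with grey matter fraction, and compare models by bootstrapping subjects. Avoid clearly weaker ones, though this proxy says little in small samples.

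Then return to the values before site scaling and reassess the offset, since some vendor difference may remain.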